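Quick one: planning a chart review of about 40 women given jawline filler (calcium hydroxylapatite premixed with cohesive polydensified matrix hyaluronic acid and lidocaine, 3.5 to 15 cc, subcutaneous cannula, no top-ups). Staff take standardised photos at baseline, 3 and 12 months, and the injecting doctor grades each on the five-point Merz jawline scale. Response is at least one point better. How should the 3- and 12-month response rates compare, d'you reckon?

The two components work on different clocks. The hyaluronic acid and the carrier gel give immediate volume. The carrier is resorbed over the first few months while the calcium hydroxylapatite microspheres stimulate collagen, so at 3 months you have most of the hyaluronic acid plus new tissue, with the swelling long gone. By 12 months a good part of the hyaluronic acid has degraded and the microspheres are breaking down, though the collagen holds some of the contour.

So I'd expect response to be highest at 3 months, probably in nearly everyone, and somewhat lower at 12, with a clear majority still responding. As a rough guess, that means 90% or more falling to 70 to 85%. Mean grade should show the fading more clearly, because a woman who slips from two points better to one still counts as a responder.

Having the injector do the grading could flatter both rates, especially in borderline cases, so describe the scoring as unblinded. To overturn the comparison, though, it would have to be so much more generous at 12 months that it outweighed nine months of resorption. The same doctor is scoring standardised photos against a pictorial scale, and several cc along a jawline makes a plainly visible change, so I'd expect the pattern to stand.

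Report both proportions with confidence intervals and the number who lost their response. With 40 women, each is worth 2.5 percentage points, so a real but modest drop may not reach significance.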